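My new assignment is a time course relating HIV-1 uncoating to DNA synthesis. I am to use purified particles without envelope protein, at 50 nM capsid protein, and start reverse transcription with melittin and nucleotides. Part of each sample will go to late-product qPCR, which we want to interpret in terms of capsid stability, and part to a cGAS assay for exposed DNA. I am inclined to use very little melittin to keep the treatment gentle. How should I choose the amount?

Gentleness and a healthy yield are not enough to go on. With less than about 2.5 µg/mL melittin, late DNA can accumulate even when the capsid stabilizer IP6 is never added. I could collect a whole time course in conditions that understate the core's need for it.

So I will first compare zero and 40 µM IP6 at 1, 2.5 and 10 µg/mL melittin, reading late products after 16 hours at 37°C. A tube lacking melittin will provide the unpermeabilized baseline, and one lacking dNTPs will expose plasmid background. I am looking for robust synthesis that drops clearly when IP6 is missing.

Any of the lower doses is acceptable if it passes. Failing that, I will turn first to 10 µg/mL, which gives efficient, IP6-dependent synthesis with this type of particle at my concentration. There is also a ceiling, because melittin above about 25 µg/mL can inhibit the cGAS assay.

I will pencil in 10 µg/mL and book the time course after the paired reactions confirm it.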